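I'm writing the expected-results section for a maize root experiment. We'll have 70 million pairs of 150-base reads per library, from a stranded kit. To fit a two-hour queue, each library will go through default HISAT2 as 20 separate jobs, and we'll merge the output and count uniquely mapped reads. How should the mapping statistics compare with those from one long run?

The detail I'd stop at is that twenty jobs will each see a twentieth of the library. Software that draws on its earlier findings has fewer to draw on in a short run, so the pieces needn't add up to the result for the whole.

For HISAT2, those findings are splice junctions. Reasoning alone won't give you the direction, and the natural guess, fewer mapped reads and more ambiguity, is wrong for human paired-end data. There, at chunk counts like yours, expect 1–2% more unique reads, around a tenth fewer secondary alignments, and an almost unchanged alignment rate. Learned junctions probably add candidate locations more often than they choose between them. I'd suspect the same direction in maize, but the evidence is narrow, and your depth, read length and duplicated genome could alter the size. Your counts may thus include reads whose origin is really uncertain.

Write that splitting may make some multimapped reads look unique, without any gain in accuracy. Then settle it by arranging one long run for a representative library and comparing it with the 20-job version. Work out 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments, and investigate shifts that are reversed or much larger than those above. Use as few multithreaded jobs as the queue allows, and the same number for every library.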